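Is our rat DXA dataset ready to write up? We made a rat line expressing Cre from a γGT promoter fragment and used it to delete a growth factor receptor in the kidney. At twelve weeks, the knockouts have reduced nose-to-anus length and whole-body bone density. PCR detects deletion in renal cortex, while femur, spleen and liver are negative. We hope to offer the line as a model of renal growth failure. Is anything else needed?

Test the spine for deletion before calling this renal. In mice, γGT-Cre can recombine in spine while long bone is negative. Vertebrae, spinal cord and limb bones have different embryonic origins, and brief early Cre activity leaves permanent deletion. Your femur result therefore leaves open a local defect that could shorten the body and push projected density up or down.

1. Collect renal cortex, lumbosacral spine and long bone separately, plus intestine and endocrine organs. Separate cord from vertebrae if you can, and include tail vertebrae.
2. Run excision PCR on several rats, including any deformed ones. Screen for germline deletion in ear or muscle, because a tail band might reflect regional activity.
3. Record curled or kinked tails from birth. Radiograph even normal-looking rats for wedging and fusion, and give frequencies by genotype. Focal defects present at birth suggest a developmental cause, especially if they resemble known effects of losing your receptor in neural or skeletal tissue.
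4. Present limb length and density apart from spinal and whole-body values. A positive spine makes both your current readouts potentially confounded. Changes in excision-negative bones, backed by mineral and hormone data, argue better for a systemic effect.
5. Map any spinal activity with a Cre reporter in embryos and adults, and check whether those cells express the receptor. Deletion may be harmless if they never use it.
6. Confirm with an independent or adult-induced proximal tubule driver. A defect that vanishes despite similar renal dysfunction suggests an extrarenal or developmental origin. If you breed null/flox animals, include Cre-negative null/flox controls.

The mouse evidence is thin, the responsible cells are unidentified, and your rat transgene may behave differently. Local and renal effects can also coexist. If you cannot sample spine, name the tissues tested and say that axial deletion has not been excluded.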